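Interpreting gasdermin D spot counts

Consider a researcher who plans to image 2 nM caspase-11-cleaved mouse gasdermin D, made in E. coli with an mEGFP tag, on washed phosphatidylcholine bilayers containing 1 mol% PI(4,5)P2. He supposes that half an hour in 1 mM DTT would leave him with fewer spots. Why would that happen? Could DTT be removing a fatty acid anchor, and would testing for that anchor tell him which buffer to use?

DTT does thin out the spots in this system, as do TCEP and 2-mercaptoethanol at the same dose, but the cause remains unresolved.

Stable membrane association requires cysteines, and either Cys192 or the Cys39/Cys57 pair is sufficient. Reductants might interfere with short-lived thiol interactions needed during assembly. Alternatively, they might break disulfides that form as the preparation is exposed to air.

Anchor removal is a tempting explanation, because even bacterially produced mouse protein tests as S-acylated, chiefly at Cys192, and pretreatment with 1 M hydroxylamine all but eliminates membrane spots. Yet protein purified in 1 mM DTT still tests as acylated, and the C192A mutant reaches normal spot density. The researcher therefore should not assume that DTT strips a lipid, and an acylation test cannot choose his buffer.

The practical procedure does not depend on the mechanism. It includes a direct comparison because the effect is not consistent across laboratories.

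1. Retain 1 mM DTT for purifying full-length protein if desired, but prepare dilution and incubation buffers with no reductant.

2. Separate one cleaved batch, at 2 nM, into two portions of equal pH. Expose one to 1 mM DTT for 30 minutes while the other stands untreated.

3. Incubate both on identical bilayers, wash and image, with uncleaved protein providing the baseline.

4. Determine the number of spots per area, allowing for dilution. This reveals lost signal that an analysis of intensities would overlook.

5. Examine brightness afterwards, since protein can reach the membrane in normal spot numbers and still assemble poorly.

He should admit DTT to the assay only if the exposed portion lies well above baseline, with spots at least as numerous and as bright as those of the untreated portion. Failing that, he should work without it.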